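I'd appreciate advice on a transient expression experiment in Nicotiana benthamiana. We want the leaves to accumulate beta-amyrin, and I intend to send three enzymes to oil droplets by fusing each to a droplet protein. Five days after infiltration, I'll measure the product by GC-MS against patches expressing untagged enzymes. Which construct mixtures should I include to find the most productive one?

Include mixtures with just one enzyme anchored, beginning with the one whose substrate is most hydrophobic, usually the last. In yeast making prodeoxyviolacein, anchoring several can more than halve yield relative to the best single fusion, a loss your untagged control would miss. Results aren't consistent across labs, and for leaf squalene a combination can do as well or slightly better, so check it in your leaves. Infiltrate untagged, singly anchored and fully anchored sets in triplicate, keeping promoters and gene doses equal. Choose the full set only if it beats every single fusion.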